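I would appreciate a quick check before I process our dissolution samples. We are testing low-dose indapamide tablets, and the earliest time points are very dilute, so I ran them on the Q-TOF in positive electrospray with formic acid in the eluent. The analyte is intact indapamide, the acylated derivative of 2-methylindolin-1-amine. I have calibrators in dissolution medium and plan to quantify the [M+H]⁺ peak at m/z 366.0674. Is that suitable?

Yes, use 366.0674. The calculated ion can be a poor choice for free, easily oxidised N-aminoindolines, which may lose two hydrogens and appear mostly about 2.016 Da lower. In your analyte that amino group is acylated, and indapamide is measured normally as [M+H]⁺, so there is no reason to move the target. Extract it with a window of roughly ±0.003 Da, suited to your mass accuracy. Confirm that the retention time matches your calibrators, read the concentrations from their curve, and calculate the percentage released as usual.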